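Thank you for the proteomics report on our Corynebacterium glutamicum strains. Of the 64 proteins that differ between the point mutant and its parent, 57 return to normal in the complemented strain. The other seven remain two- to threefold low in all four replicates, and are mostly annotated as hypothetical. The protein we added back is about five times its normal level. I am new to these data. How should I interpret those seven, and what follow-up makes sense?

Your complementation has largely worked, and the 57 restored proteins can reasonably be attributed to the mutation, directly or indirectly. My best bet for the other seven is a separate genetic difference that the mutant passed to the complemented strain. For now, report them as not restored by complementation.

First look up where their genes lie. If they are neighbours, one change affecting an operon or its regulator could explain them all. If any share a transcript with your gene, suspect the point mutation itself: especially if it creates a stop, it can reduce their RNA or translation, which adding back your gene alone will not fix. Test this by complementing with the intact operon. If your parent is ATCC 13032, check whether the seven fall in the CGP3 prophage, which is rich in hypothetical genes and can vary between stocks. Also confirm that each protein has at least two unique peptides and measured values, since software that fills in missing values can create consistent apparent differences.

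Next, sequence the parent, mutant and complemented genomes, checking coverage and insertion sequence movements as well as point changes. RT-qPCR on two or three of the genes will show whether their RNA is also low.

If the genomes reveal nothing, the fivefold excess may be preventing full recovery, or the remaining mutant protein may interfere. Repairing the point mutation in the chromosome removes both problems: if the seven recover, their decrease was due to your mutation, and if they stay low, the background is responsible. If you complemented from a plasmid, include empty vector controls with matching antibiotic next time.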